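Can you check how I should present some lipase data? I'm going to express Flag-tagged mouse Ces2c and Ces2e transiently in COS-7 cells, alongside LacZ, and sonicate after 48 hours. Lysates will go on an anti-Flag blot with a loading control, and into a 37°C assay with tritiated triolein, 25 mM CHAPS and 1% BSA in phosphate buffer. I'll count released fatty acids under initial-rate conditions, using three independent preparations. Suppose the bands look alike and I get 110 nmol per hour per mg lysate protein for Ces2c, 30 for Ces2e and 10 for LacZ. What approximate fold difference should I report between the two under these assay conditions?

The LacZ lysate shows that COS-7 cells and the assay background contribute about 10 nmol per hour per mg. That contribution is also present in the other lysates, so the activities attributable to your constructs are 100 for Ces2c and 20 for Ces2e. Dividing the raw values would give 3.7 and understate the difference.

Transient transfection could have put more Ces2c into the lysate, but explaining the whole gap would take about five times as much protein. With the same tag, a loading control and unsaturated exposures, that would be obvious on the blot. Similar bands might hide a difference of a few tens of percent, which limits precision without changing the conclusion. The tag could affect ER retention if it masks the C-terminal retrieval signal, but you are blotting the same lysate that you assay, so any loss by secretion is already accounted for.

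The other consideration is CHAPS, which at 25 mM is well above its critical micelle concentration. It determines how triolein is presented and could favour one enzyme, while BSA binds the released fatty acids and limits product inhibition. Both enzymes meet the same mixture at initial rates, and nothing here points to selective inactivation. The ratio might differ on lipid droplets or in another detergent, but that does not undermine a comparison stated for this assay.

Report that Ces2c has approximately fivefold higher triolein hydrolase activity than Ces2e under these conditions, after subtracting LacZ background and at comparable expression: (110 − 10)/(30 − 10) = 5. Show all three unsubtracted activities beside the blot, calculate the corrected ratio for each preparation, and keep the units per mg of lysate protein.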